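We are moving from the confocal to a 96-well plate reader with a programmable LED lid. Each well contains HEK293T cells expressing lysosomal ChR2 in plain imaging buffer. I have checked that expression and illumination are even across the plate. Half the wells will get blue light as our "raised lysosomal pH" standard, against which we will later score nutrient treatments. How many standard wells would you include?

Fix the standard before choosing its replication. Whatever instrument reads them, your cells have active V-ATPase, so expect ChR2 to lower lysosomal pH despite conducting protons. It raises pH only with the pump blocked.

For a drug-free standard, coexpress lysosomal NpHR3.0, a chloride pump, with lysosomal pHluorin. Illuminate at 594 nm and read with weak 488 nm excitation. Divide each well's background-subtracted signal by its own baseline. Confirm a rise over one to three minutes, absent from illuminated opsin-free wells, then use that pilot's variability to set the well count.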